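Dear student,

A microbiologist naturally assumes that bacteria sitting in a flow chamber are attached to it. Yet the gentle current used for growth leaves loose clumps lying there, and they count as biofilm until a faster flush removes them.

A virologist likewise takes RNA that purifies with virus shells and resists digestion to be packaged. But some cellular RNA survives the same steps with no shells present. Both have trusted a clearing step that lets bystanders through.

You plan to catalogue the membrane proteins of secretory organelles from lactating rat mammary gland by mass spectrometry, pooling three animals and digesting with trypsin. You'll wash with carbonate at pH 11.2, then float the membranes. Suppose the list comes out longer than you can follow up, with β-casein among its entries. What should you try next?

Your catalogue also admits whatever survives a wash. Carbonate is your gentle current, and luminal proteins are your loose clumps, so the list will credit the membrane with too much. Some contents remain and float, possibly as aggregates or inside vesicles.

Here, though, the answer isn't simply more force. Adding saponin, DTT and 1 M KCl to carbonate still leaves residue. Saponin works better in a buffer that takes casein micelles apart.

Use 0.1% saponin in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT and 0.3% Tween 20, for 30 minutes at 4°C. Then pellet, wash and float. The evidence comes from blots of a few proteins, so blot your preparation before repeating the catalogue. It should have lost β-casein while keeping calnexin and some αs1-casein.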